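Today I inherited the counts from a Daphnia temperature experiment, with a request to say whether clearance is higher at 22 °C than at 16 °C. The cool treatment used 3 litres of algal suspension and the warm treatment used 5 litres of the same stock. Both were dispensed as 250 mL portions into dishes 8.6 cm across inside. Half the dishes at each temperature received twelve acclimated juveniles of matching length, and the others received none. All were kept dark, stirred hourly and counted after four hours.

My first question is whether 3 litres against 5 litres meant anything to the animals. It would if the extra suspension had gone into deeper or wider vessels. Raising water depth relative to diameter slows cladoceran swimming and lowers clearance, and widening tends to do the reverse. I would then have temperature tangled up with shape, and the animal-free dishes could not separate them.

But everything was divided into 250 mL portions in dishes of one size. Each animal had water about 4.3 cm deep and twice as wide, at either temperature. The larger batch only bought more replicates, with ten grazed dishes against six. I have no geometry effect to allow for, so I can do the ordinary calculation.

For each grazed dish I will take 250 × ln(Cc/Cg)/(12 × 4), where Cg is its final count and Cc is the mean animal-free count at that temperature. Then I will compare the groups with Welch's t-test and report the warm-minus-cool difference, in millilitres per animal per hour, with a confidence interval.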